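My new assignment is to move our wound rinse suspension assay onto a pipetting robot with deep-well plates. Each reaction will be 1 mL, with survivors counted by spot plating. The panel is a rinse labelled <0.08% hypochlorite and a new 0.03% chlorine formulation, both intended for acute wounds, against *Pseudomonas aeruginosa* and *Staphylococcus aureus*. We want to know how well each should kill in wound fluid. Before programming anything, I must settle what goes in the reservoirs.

Killing by dilute chlorine depends on what the organic load is made of, and total protein is a poor guide to it. For the <0.08% rinse, the standard low-albumin load gives about 3–5 log10 more killing than acute exudate when both are diluted tenfold. The albumin and erythrocyte load gives less killing than exudate, for all their similarity in protein. Copying either onto the robot would automate the error. Peptone plus low albumin is a much better approximation on average, so that will be my default, in the same proportions as in tubes.

The reservoir that counts most is the bacterial one. It gets cells suspended in sterile pH 7.2 broth, made with 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride. I won't normalize broth batches by BCA on the plate reader, because that assay reads peptone far too low. A second reservoir gets 3 g/L bovine serum albumin and no erythrocytes.

The robot will mix 100 µL of cells with 100 µL of albumin, pause for two minutes at room temperature, and dispense 800 µL of product. Each well then contains 2 g/L peptone and 0.3 g/L albumin. Aliquots go into neutralizer at 1, 5 and 15 minutes, and on to dilution and counting.

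The new formulation needs one more thought. With my two species, the match to exudate is known for the <0.08% rinse and for one containing <0.005% each of hypochlorite and hypochlorous acid. To check the newcomer, I'll add parallel wells with an equal inoculum in standard diluent and the same albumin. If killing is clearly lower with broth, its result depends on the load, although that won't tell me which load matches wounds.

I'll program the broth wells as the primary readout for both products and reserve one row for that comparison.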